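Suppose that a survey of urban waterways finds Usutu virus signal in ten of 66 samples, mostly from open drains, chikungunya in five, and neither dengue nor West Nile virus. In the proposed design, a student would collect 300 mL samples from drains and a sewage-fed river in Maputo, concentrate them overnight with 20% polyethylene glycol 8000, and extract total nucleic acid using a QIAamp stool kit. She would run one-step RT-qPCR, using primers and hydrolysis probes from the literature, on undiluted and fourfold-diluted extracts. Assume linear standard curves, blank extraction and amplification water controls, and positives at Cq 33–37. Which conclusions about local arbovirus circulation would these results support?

The results would support the presence of Usutu and chikungunya virus RNA in Maputo's urban waterways, consistent with local circulation of both during sampling. They would not show how many infections occurred, that the water is infectious, or that dengue and West Nile virus are absent.

Polluted water contains a vast mixture of nucleic acids, so it is reasonable to ask whether other organisms could produce these signals. However, a hydrolysis probe assay requires two primers and a probe to match within one short stretch of sequence. Unrelated microbes rarely meet that requirement, and stray amplification without probe binding generates no signal. The most plausible cross-reactant for Usutu would be a close relative such as West Nile virus, which was not detected. Cross-reaction with something common in sewage should also affect most samples, whereas only about 15% and 8% were positive. It is therefore an unlikely explanation, although sequencing a few products would be normal confirmation for a first local report.

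The blank controls argue against laboratory contamination. Cq values of 33–37 indicate small amounts of RNA, as expected for viruses diluted in environmental water, and the fourfold dilution helps reveal detections masked by inhibitors. Concentrations near this limit will be imprecise, so ten positives against five does not establish that Usutu infection is more common.

The two findings have different implications. Urban chikungunya cycles between people and Aedes mosquitoes, so its RNA points towards human infections in the catchment. Usutu is maintained mainly in birds and Culex mosquitoes, both of which have access to open drains, so its RNA need not have come from people. Dengue and West Nile virus could be circulating at levels too low to detect in 300 mL samples.

The sensible follow-up is chikungunya testing of febrile patients and Usutu testing of mosquitoes and birds around the positive drains.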